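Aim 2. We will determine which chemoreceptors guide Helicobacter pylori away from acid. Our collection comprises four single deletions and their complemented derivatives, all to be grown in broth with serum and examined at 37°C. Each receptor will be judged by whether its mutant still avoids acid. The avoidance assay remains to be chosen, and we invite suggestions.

Review. This aim treats an intact response as proof that the missing component was uninvolved. That fails whenever a response has another way to arise. Fly neurons expressing the channel NaChBac, for example, can show normal axonal calcium signals with hardly any spikes, probably because slower voltage changes let calcium in.

Here, avoidance driven by another receptor would give the same false reassurance, and you would dismiss a real sensor. In this species, two receptors do cover for each other, so add combined deletions.

As for the assay, avoid pipetting in acid and scoring a band minutes later. Mutants that fail that test can still escape gradients normally, probably because the whole chamber turns acidic, and complementation won't expose the mistake. Specify a microinjection needle supplying 25–100 mM HCl at roughly 0.4 picolitres per minute into 270 µl, which leaves bulk pH alone. Film from five seconds before insertion to 30 seconds after, and compare swimmer counts, relative to baseline, across single and combined mutants.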